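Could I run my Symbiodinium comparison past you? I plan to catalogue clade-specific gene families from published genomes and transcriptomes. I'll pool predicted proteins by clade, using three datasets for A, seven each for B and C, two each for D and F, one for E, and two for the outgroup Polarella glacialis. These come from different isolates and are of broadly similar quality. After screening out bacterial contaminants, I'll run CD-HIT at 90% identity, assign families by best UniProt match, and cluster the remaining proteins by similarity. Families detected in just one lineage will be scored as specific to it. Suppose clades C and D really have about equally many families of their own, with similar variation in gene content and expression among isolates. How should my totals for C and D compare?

A family is scored as specific when it is detected at least once in one clade and never elsewhere. Clade C has seven chances to meet the first condition, while D has two. This would matter little if nearly every family appeared in every dataset, but isolates differ in gene content, and transcriptomes capture only what was expressed. Lineage-specific families tend to be especially patchy.

The size of the effect can be illustrated by treating datasets as independent. A family with a 50% chance of appearing in any one dataset is found 99% of the time with seven and 75% with two. At a 20% chance, the figures are 79% and 36%. Equal true repertoires would then give C roughly 1.3 to 2.2 times D's total. Similar quality and similar variation among isolates do not remove this difference, and neither does CD-HIT, which collapses repeated sequences but retains each new discovery.

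The requirement for absence elsewhere pushes the same way. A family shared only by C and D is more easily missed in D, and so wrongly credited to C, than the reverse. Fragments and assembly artefacts that fail to match or cluster also accumulate with each dataset. Residual bacterial sequences could add to these, but should be a minor contribution after screening.

The total for C should therefore come out clearly higher than that for D, plausibly by tens of percent to twofold or more, despite their equal true numbers. The exact ratio depends on how patchily families are detected. A fair comparison would rerun the pipeline on all 21 pairs of C datasets against the two from D, holding the other lineages fixed and matching data types where possible. The full catalogue is still useful, provided its entries are described as detected only in that clade and its raw totals are not read as biological differences.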